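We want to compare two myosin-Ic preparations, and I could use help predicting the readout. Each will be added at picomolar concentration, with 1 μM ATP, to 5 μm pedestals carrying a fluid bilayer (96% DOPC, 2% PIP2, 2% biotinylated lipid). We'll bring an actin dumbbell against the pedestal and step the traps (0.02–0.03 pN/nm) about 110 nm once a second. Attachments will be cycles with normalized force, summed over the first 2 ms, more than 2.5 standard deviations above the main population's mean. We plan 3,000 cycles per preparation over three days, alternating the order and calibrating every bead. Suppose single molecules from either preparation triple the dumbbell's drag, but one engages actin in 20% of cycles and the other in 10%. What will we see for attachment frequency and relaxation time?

The signal begins as a trap step, which the dumbbell follows with a relaxation time equal to drag divided by stiffness. Assuming beads of roughly 1 μm and a combined stiffness of 0.05 pN/nm, the free time is roughly 0.5 ms. A myosin linking actin to the fluid membrane raises this to roughly 1.5 ms. At 1 μM ATP, attachments should far outlast either relaxation, so few are lost midway.

The next possible loss is at the threshold. Normalized force integrated over 2 ms gives roughly 0.5 ms for free cycles and 1.1 ms for attached ones. Thermal motion of about 9 nm against a 110 nm step gives the free population a standard deviation of roughly 0.1 ms. Attachments therefore sit about six standard deviations out, and nearly all will be counted.

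Events could also enter the count without myosin. Gaussian noise puts about 0.6% of free cycles above the cutoff, which is small beside 10%. Actin rubbing or sticking on the pedestal would have to affect several percent of cycles to compress the ratio appreciably. That is unlikely on a fluid, mostly DOPC surface whose negative charge repels actin, and steady drag near the surface is already included in the main population. A myosin-free pedestal would confirm this floor.

Finally, some events will involve two motors. Independent binding implies roughly 11% of attachments for the more active preparation and 5% for the other, adding a slow tail without moving the main attached peak.

The readout should therefore be close to 20% versus 10%, or roughly 615 versus 315 scored cycles out of 3,000, including noise. Attached cycles from both preparations will relax about three times more slowly than free ones, roughly 1.5 versus 0.5 ms. The preparations will differ twofold in attachment frequency and share essentially the same attached relaxation time.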